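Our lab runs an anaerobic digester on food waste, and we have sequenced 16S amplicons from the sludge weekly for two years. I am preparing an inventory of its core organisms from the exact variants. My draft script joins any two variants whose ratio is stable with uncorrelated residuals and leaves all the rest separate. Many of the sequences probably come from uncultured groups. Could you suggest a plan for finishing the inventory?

Change the script so that it only flags candidates, including strongly correlated pairs whose ratios drift. Digesters contain partners that depend on each other, such as fatty acid oxidizers and methanogens, and your rule could fuse them. It could also split one organism's gene copies when its strains carry them in different proportions.

1. Flag pairs that correlate in both raw counts and relative abundance.
2. Classify each sequence with a sludge reference such as MiDAS, and calculate pairwise identity.
3. Search both sequences against whole genomes from both groups and their relatives, keeping full-length matches.
4. Join tightly covarying variants found exactly at separate loci of one genome. Retain both when they fit different taxa and differ far beyond the usual 1% or so among copies.
5. Mark the remaining close pairs as undecided, and give the inventory with and without joining them.

Expect many undecided pairs, because uncultured groups have few genomes and metagenome assemblies often lose rRNA copies. Taxonomy will still separate distant pairs, but treat every join as provisional, and check for weeks when one member is abundant alone.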